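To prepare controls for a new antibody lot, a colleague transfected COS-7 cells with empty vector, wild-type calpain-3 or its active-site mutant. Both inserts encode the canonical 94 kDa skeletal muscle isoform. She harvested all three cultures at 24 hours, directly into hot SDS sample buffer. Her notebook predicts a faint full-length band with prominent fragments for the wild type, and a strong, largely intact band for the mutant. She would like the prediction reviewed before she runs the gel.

Fragments on this kind of blot arise when newly made calpain-3 is cut, by itself or another enzyme, and the pieces retain the antibody's epitope. An active-site mutation removes only the protein's own contribution. Predicting an intact mutant can therefore mislead when the balance between those routes is unknown or different, as with the splice variant hMp84 in melanoma cells.

Her inserts, however, encode the canonical muscle isoform. Its rapid autolysis, and its stabilization by an active-site mutation, are well established in COS cells. The mutation removes the dominant route of cleavage, so her prediction is right.

She should load equal amounts of the three lysates, probe with the new lot and check a loading control. The wild type should show little 94 kDa protein, with fragments at roughly 55 to 60 kDa if the antibody recognizes them. The mutant should accumulate mainly at 94 kDa, and the empty vector lane will identify background bands. She can run the gel as planned and use the mutant as her full-length positive control.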